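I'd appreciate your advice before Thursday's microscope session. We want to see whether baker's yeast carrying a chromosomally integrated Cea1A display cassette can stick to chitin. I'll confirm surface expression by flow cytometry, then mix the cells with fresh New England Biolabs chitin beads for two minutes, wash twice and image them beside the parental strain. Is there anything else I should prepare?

Prepare partially digested beads. In brief assays, Cea1A-displaying baker's yeast bind those efficiently but show no specific attachment to untreated ones, so your plan would miss a working binder.

Use *Trichoderma viride* endo- and exochitinases. The conditions still need tuning, so try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes, then wash away released sugars.

Test both strains on digested and untreated beads with 10 mM CaCl₂. Count attached cells per bead, disregarding free clumps, and judge your strain on the digested beads.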